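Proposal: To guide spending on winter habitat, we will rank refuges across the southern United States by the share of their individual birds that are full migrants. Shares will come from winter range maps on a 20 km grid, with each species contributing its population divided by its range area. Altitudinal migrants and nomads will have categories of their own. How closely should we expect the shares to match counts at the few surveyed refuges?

Review: The familiar objection, that "migrant" lumps together unlike kinds of movement, is met by your separate categories.

My concern is that each member's influence on a local summary is set by a figure that was never measured locally. Very uneven weights let a handful of members decide the result. If those weights are unreliable, the error they bring can exceed the bias they were meant to remove.

Here, a migrant that is numerous overall will count heavily at every refuge within its range, including those it barely uses. That is probably why this weighting does so badly for migrant proportion in North American winter birds. Expect little agreement with the counts. Individual refuges could err in either direction, but those richest in migrants will tend to be understated, and could lose funding to less important sites.

I would build the ranking on equal species weights, which usually reflect the share of individuals better despite ignoring abundance. In each cell, divide the number of full migrant species by the number of all species present, keeping those with no population estimate. Within each surveyed refuge, use analysis of variance to test whether log abundance differs among movement categories, since a strong difference would bias this simpler estimate. Tell the funder to expect moderate agreement, with high shares still too low. Finally, compare both versions, on the same species, against effort-corrected counts at well-separated, held-out refuges. Report R² and slope, and adopt population weights only if they do better.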